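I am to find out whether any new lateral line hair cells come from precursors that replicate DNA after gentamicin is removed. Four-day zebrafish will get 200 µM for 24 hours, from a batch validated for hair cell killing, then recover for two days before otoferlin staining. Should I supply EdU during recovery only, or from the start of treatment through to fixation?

The obvious worry is weak damage, but the validated batch covers that.

More interesting is the unobserved first day. A response that surges and subsides can slip past a measurement begun late. After this long in gentamicin, many precursors have probably finished S phase, so recovery labelling can show no increase over controls. If I wanted to measure the regenerative increase, I would give EdU with the drug and then chase in plain medium.

But that omission misleads only when early replication belongs in the answer. My question concerns replication after removal, so cells that finish beforehand ought to stay blank. Continuous EdU would make them indistinguishable from the cells I want.

I'll use the ordinary schedule: wash out the drug, add 500 µM EdU for the 48-hour recovery, then fix and count hair cells carrying the label.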